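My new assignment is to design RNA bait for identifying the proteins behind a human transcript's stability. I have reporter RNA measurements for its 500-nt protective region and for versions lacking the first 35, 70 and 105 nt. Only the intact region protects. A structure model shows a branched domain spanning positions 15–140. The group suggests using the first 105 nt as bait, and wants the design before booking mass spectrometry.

Most people would order that bait, since deleting it destroys protection. But each deletion leaves some of the branched domain, which might misfold with a core farther downstream. I could end up purifying proteins bound to dispensable RNA. First I will test reporters lacking 145, 152 and 160 nt, plus one lacking the next domain too. If protection returns, I will keep trimming and base the bait on the shortest consistently protective fragment, whatever the longer ones did. If it never returns, the 5′ region stays in the bait.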